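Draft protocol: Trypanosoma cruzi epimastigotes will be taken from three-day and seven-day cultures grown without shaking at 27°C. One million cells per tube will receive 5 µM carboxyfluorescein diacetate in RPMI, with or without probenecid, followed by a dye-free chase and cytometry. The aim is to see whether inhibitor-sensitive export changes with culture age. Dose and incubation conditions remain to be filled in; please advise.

Comments: This compares two inhibitor effects, so at least one must stand well clear of zero. When assay conditions hold an activity down, all groups crowd against the floor and real differences between them vanish. Conditions good for multiplication can do exactly that.

Carrying 27°C over from the flasks would leave probenecid shifting just a few percent of cells, and both ages could appear to lack export. At 37°C the shift can approach half, probably because the uninhibited cells discharge more dye in the time available. The blanks should therefore specify a warmer assay than the culture.

1. Run both ages at 37°C, with duplicates at 27°C to show transport at insect temperature.
2. Use about 7.5 mM probenecid during both loading and chase, as 2.5–5 mM is inadequate.
3. Load for 30 minutes, and ice a portion to see whether age or warmth alters uptake.
4. Chase for 30 minutes in prewarmed medium, then transfer to cold PBS and check viability.
5. For each age and temperature, gate at the vehicle's 95th percentile and subtract its positive percentage.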